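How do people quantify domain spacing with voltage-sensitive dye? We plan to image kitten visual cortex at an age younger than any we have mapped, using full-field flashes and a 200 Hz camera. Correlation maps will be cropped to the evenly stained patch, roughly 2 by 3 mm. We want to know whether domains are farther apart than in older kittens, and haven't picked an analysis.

Whichever you pick, you'll be asking for a repeat distance from a small cutout that might contain no repeats. Methods that rank candidate periods have no way to answer "none". Cropping also turns a broad signal into a plateau with steep sides, and those sides are probably enough to attract a fit.

If flashes activate the young cortex all together, your stained patch becomes that plateau. In widefield ferret maps, the resulting wavelet estimates lean long while remaining believable. For kitten dye recordings that is only a suspicion, but it could give you exactly the wider spacing you're asking about.

Use a Morlet wavelet search, and establish what it reports for the crop alone before comparing ages. Filter broadly, since narrow filters can manufacture periodicity. For every kitten, fit both the real maps and a constant correlation filling the same crop. If your code subtracts the mean, substitute a smooth, nonperiodic decay with matched noise. Then run a paired test of real against control wavelengths at each age. Describe an age difference as domain spacing only when both ages show repeating patches and differ from their controls.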